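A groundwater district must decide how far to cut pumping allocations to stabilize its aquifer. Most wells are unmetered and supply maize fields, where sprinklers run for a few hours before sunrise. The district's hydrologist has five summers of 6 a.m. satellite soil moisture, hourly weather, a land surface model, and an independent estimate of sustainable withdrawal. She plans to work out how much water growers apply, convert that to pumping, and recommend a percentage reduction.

The recommended cut depends heavily on when the model applies its water. Pulses can leave modeled soil systematically wetter than an equal continuous supply, probably because less evaporates. This goes beyond observing just after watering, and a linear reservoir calculation misses it because its mean ignores schedule. An offset of 0.01 cm³/cm³ can move estimated irrigation by 20% or more, so assuming a constant rate can inflate totals by about half. A district already in balance could be told to cut a third.

1. Simulate equal water under each plausible schedule and compare mean 6 a.m. moisture. Vary the total to find S = Δmoisture/Δirrigation. The irrigation error is approximately (actual-schedule moisture − assumed-schedule moisture)/S.
2. Give every candidate run, or particle, the growers' hours and days. If these are uncertain, repeat the analysis across plausible schedules.
3. Check model–satellite offsets over comparable dryland. Do not rescale observations to an unirrigated model's climatology, which erases the signal.
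4. Draw about 100 amounts per window. A range extending much further above the truth than below turns noise into positive bias, especially in rainy periods.
5. Begin with 16–24-day windows, since initial moisture tends to dominate below about 10 days.
6. Weight particles by exp(−Σ(observed − simulated)²/(2σ²)), summing over the window, with σ the observation error standard deviation. Normalize, subtract observed precipitation from the weighted mean water input, and resample states for the next window.
7. Retrieve known synthetic totals with matched and mismatched schedules, and use them to choose the window length. Inspect seasonal bias even when weekly correlation is excellent.

Multiply seasonal depth by the area it represents and add delivery losses to obtain pumping, Q. The fractional cut is 1 − sustainable withdrawal/Q, if positive. Report its spread across schedules.

Evidence for the schedule effect is mixed, and these magnitudes are specific to one model and site. Confirm them through steps 1 and 7 before advising the district.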